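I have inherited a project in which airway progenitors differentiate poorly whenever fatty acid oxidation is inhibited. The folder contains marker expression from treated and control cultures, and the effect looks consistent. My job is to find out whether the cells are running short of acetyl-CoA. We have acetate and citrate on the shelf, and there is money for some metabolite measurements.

My instinct is to add a supplement and look for recovery, but what would failure mean? Either compound can itself stop airway differentiation at 5 mM, even with pH corrected. Feedback on fatty acid oxidation is one unproven explanation. I could refill the pool, pay to prove it, and still wrongly dismiss a shortage.

So the metabolite budget waits. I need vehicle (V), inhibitor (I), supplement (S), and both (B) in at least three independent cultures, matched for sodium and pH. Using mean log expression, I will first calculate (S − I)/(V − I), roughly the best rescue I can expect. If that is near zero, I will look for a lower, harmless dose.

I also want to know whether a cytosolic shortage produces the defect with oxidation untouched. That means blocking SLC25A1 and ATP citrate lyase separately. Doing so can reduce ciliation, though findings vary between labs and need checking here. I will believe a null only after confirming depletion by histone acetylation and trying knockdown or BMS-303141.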